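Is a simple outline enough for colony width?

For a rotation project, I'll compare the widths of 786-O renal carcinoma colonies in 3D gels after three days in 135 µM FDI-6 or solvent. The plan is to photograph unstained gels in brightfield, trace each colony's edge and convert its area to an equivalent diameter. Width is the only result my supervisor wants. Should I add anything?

Trace the colonies just as you planned. This exposure does cause trouble when an analysis locates cells by their nuclei, because about half of 786-O cells in gels then show no nucleus with live Hoechst and go uncounted. Your outlines come from brightfield, so a colony's edge is measured whether or not its DNA would stain.

Calculate each diameter as 2 × √(area/π), use the same tracing rules for both groups, and compare the treatments with each gel as a replicate.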